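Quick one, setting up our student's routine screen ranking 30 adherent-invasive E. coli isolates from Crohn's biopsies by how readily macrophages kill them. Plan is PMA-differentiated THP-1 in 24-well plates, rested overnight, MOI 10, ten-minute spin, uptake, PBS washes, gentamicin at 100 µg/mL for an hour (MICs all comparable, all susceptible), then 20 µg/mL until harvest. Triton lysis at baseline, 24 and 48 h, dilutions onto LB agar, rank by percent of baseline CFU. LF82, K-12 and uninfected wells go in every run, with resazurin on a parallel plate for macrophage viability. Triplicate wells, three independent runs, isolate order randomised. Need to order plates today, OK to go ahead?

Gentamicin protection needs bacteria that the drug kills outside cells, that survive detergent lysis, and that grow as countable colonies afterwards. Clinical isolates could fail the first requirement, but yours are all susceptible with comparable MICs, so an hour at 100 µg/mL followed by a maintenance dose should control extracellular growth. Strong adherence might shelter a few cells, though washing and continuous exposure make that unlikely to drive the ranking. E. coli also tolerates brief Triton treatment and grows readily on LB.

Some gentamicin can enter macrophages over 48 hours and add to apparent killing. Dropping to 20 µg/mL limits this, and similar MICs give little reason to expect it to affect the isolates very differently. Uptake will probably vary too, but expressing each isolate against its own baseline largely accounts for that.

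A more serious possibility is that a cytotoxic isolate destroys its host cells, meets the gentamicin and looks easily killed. Would resazurin reveal that? It averages over the whole well, whereas replicating bacteria may be concentrated in a few macrophages. Those cells could release a large share of the bacteria while barely changing the signal. Everything released dies in gentamicin, so the lysate cannot distinguish escape from killing. Even a small hourly loss compounds over 48 hours, and nothing says that 30 clinical isolates will leave at the same rate.

Order the plates, with extra agar to measure release. Two hours before each later harvest, wash twice and add antibiotic-free medium. Then plate the whole supernatant as well as the lysate from that well. Since growth outside cells would inflate release, check each isolate by timed colony counts of macrophage-free supernatant, and shorten the window if it multiplies. Rank by percent of baseline with the released fraction alongside, and do not call an isolate readily killed if its low count comes with high release.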